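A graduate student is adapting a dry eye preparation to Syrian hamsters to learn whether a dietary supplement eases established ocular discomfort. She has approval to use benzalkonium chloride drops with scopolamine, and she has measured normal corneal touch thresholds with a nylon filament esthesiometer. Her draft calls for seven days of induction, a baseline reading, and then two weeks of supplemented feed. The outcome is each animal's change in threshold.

Question 1. Why might that change say little about the supplement?

The starting and finishing measurements could belong to different phases of the disease. Guinea pigs kept on 0.2% benzalkonium chloride and scopolamine pass through edema, occasional ulceration and near-total loss of touch response around day 10. By day 21 they are hypersensitive, with no reduction in dosing. If hamsters behave similarly, an inert supplement could seem to relieve pain at first and to aggravate it later. She has also not shown that any hypersensitivity exists on day 7.

Question 2. How should she find the right starting day?

She should follow a pilot group and saline controls through three weeks or more of uninterrupted induction. Simply adopting day 21 would be unsafe, because that figure rests on one laboratory's work in another species.

Before starting, she arranges veterinary checks and criteria for removing animals with worsening ulcers. Before the first dose and every few days thereafter, she observes spontaneous blinks and eyelid opening, and only then tests touch. Beginning with 60 mm of filament, she takes off 5 mm at a time until the animal blinks on two of three applications. The longer that length, the more sensitive the eye. She also measures tears and inspects staining, edema and ulcers by slit lamp.

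An unresponsive spell calls for continued observation, provided welfare is acceptable. Animals are ready for randomization when they are more sensitive than controls, still have dry eye, and have largely recovered from edema and ulcers. Until then, she reassesses and retests.

Question 3. What would then count as relief?

With both inducing agents continued throughout feeding, supplemented hamsters should move toward saline control thresholds while induced hamsters on plain feed, tested on the same days, remain hypersensitive. The supplemented animals' corneas must also be no worse, because injury can suppress blinking just as an analgesic does.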